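A recyclable resistance cassette lets you select modified yeast and then remove the marker by switching on a recombinase. With one such cassette, correct baker's yeast clones grow poorly in selective broth while the switch is supposedly off. The promoter leaks, and cells probably keep cutting out their own resistance.

Now take primers chosen to amplify bacterial genes while passing over chloroplast DNA. They discriminate imperfectly, and plant tissue holds so much organelle DNA that most reads can still come from the plant. In both cases something has only been turned down, and circumstances make what remains count.

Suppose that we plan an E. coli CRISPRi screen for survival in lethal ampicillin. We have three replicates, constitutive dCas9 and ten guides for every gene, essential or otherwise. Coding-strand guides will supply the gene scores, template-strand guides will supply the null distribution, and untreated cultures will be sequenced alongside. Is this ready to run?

Look at what defines zero. Those controls still bind their genes, and like the promoter and the primers, they let a little activity through. What magnifies it here is dosage sensitivity, above all in ribosomal genes. In Staphylococcus aureus, mildly repressing these genes improves antibiotic survival. If E. coli agrees, our null will read high and neutral genes will look sensitized. We would also miss the ribosome, whose strong guides disappear before treatment.

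So change the plan. Unlike unwanted plant reads, this leak is worth keeping, because template-strand guides are partial loss-of-function alleles of genes we otherwise cannot score. Build the null from non-targeting guides. Analyze the strands apart, using the weak guides wherever the strong ones are lost. Then look for a positive ribosomal shift, and test it by counting surviving colonies.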